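If you studied ribosomes, you would take a new peak between the two subunits to mean that your antibiotic blocks their assembly. Precursors do sediment there. But hours of vancomycin in the cold can put a particle there as well, perhaps through lysis, and that drug attacks the cell wall. Knowing where something travels doesn't tell you that everything travelling there is that thing.

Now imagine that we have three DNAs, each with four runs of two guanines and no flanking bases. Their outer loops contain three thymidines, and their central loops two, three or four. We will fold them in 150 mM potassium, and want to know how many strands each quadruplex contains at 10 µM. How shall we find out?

You may suggest a native gel, but that is another race, and contestants of different mass can tie. For precursor, read dimer. For the vancomycin particle, read a monomeric chair with anticlockwise loops, which our shortest DNA probably forms, though examples are few. We would give it a strand too many. And while earlier sampling helps the microbiologist, our impostor is present at equilibrium.

Loop topology alone can put a monomer behind its own unfolded strand, so ask other questions. Do heating and cooling agree at 295 nm, at 0.2°C per minute and 10 µM? Are there eight imino peaks, several above 12.0 ppm? Does D2O erase them immediately? Together, those answers identify a two-tetrad monomer. Finally, since NMR concentrations encourage association, dilute DNA and potassium tenfold, one at a time. The peaks that gain relative intensity are your monomers.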